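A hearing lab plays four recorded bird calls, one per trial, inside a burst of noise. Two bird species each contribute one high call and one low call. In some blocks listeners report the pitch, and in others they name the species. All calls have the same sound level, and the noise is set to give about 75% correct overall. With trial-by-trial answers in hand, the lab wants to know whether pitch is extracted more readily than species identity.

Start from a single trial, on which the listener either hears the call and answers correctly, or hears only noise and guesses. Let low calls be heard with probability a and high calls with probability b, and let c be the proportion of guesses that are "low". Pitch accuracy is then

(a + b)/2 + [(1 − a)c + (1 − b)(1 − c)]/2.

Subtracting its value at c = 0.5 leaves a gain of (c − 0.5)(b − a)/2. If the noise buries low calls, answering "low" to apparent silence pays. Each species has one call of each pitch, so that judgement gains nothing. Calibrating overall accuracy leaves this inequality intact.

The gain vanishes when a = b, which gives the method. Run a present/absent pilot with half the trials containing only noise, at levels spanning chance to ceiling. For each listener and call, compute d′ = z(hit rate) − z(false-alarm rate). Adjust each call's level until detection matches at intermediate difficulty, retest, and use those settings for both judgements. This remedy is reasoned rather than proven, so keep a detection block as a check.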